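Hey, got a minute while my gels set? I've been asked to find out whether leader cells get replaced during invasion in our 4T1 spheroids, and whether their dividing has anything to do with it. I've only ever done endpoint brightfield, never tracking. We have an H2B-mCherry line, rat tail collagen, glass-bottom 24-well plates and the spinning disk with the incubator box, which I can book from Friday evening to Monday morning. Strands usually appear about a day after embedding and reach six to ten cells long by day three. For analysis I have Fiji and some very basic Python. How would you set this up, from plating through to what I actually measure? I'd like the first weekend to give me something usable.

Sure! Embed on Thursday afternoon, so strands are emerging when your booking starts. On Monday or Tuesday, seed 500 to 1,000 cells per well in low-attachment round-bottom plates. Embed two or three spheroids per well in about 200 µl of neutralized 2 mg/ml collagen, or your usual recipe, over a thin preset layer that keeps them off the glass but within working distance.

On Friday, warm the box for a couple of hours, with CO2, humidity and PBS in spare wells. Pick 12 to 15 spheroids, leaving room for outgrowth. Take mCherry stacks plus one brightfield plane every 10 minutes, at 10x or 20x, covering about 100 µm in 4 to 5 µm steps. Use low laser power and hardware autofocus, and watch the first hour for drift. Leave one well unimaged to check for phototoxicity.

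In Fiji, use TrackMate to follow just the front three nuclei in 20 to 30 strands, correcting by hand. Call it a replacement when a new nucleus leads for at least an hour. Record leader tenure, divisions, tip speed, and whether the successor is a daughter or a follower.

Then compare replacement rates in the three hours after a leader divides with rates at other times, counting daughter succession separately. Look before division too: followers can drift forward in G2, take the lead and then divide. That may not hold in 4T1, so check whether new leaders divide within about four hours more often than cells that stayed behind. One weekend should show whether leaders swap, but linking that to division will probably take three.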